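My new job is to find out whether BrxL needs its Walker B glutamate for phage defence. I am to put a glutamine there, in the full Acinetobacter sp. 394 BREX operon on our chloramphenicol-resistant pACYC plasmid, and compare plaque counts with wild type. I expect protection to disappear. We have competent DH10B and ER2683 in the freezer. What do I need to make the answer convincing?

The awkward thing is that a broken operon would give me exactly the answer I expect. I would normally reach for DH10B, but these assemblies can come out of it inactivated in practically every colony, so even agreement between clones would prove little. ER2683 gives intact ones. I can't be certain that the strain, and not assembly quality, makes the difference, but it is the way to bet.

I'll make and confirm the change on a brxL-only plasmid. Then I'll amplify the gene, plus the remaining operon plasmid in two overlapping pieces, gel-purify all three and Gibson-assemble them. That reaction goes straight into ER2683, on 25 µg/mL chloramphenicol.

Reading the codon and joins would miss distant damage, so several colonies will go for whole-plasmid sequencing. For the assay I need wild type, empty vector and a brxL deletion, with three biological replicates, and I'll divide the empty-vector titre by each strain's titre.

I'll blame the glutamate only if the substitution is the plasmid's sole change, and I'll freeze that clone in ER2683.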